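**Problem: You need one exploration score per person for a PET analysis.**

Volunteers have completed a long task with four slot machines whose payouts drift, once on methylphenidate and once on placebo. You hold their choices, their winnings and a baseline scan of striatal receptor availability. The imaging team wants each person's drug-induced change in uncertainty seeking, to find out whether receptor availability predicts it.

**Solution:** Take the scores from a model that includes a fading record of every past choice. People return to machines they played several turns ago regardless of winnings, and a last-choice bonus leaves this looking like dislike of uncertainty. If the drug loosens that habit, it can mask reduced exploration, and your PET association could reflect either process.

1. Track expected payouts μ with a Kalman filter.
2. Zero the trace H each session. After each choice, update every machine by H ← H + α(c − H), where c is 1 if chosen and 0 otherwise.
3. Let U count the distinct other machines played since this one was last played.
4. Fit P ∝ exp[β(μ + φU + ρH)], with hierarchical drug shifts on β, φ, ρ and logit α.
5. Relate individual φ shifts to the scans, carrying their posterior uncertainty forward.

Evidence for masking is limited, so simulate receptor-linked changes in only ρ or α and confirm that no association with φ appears. Also cross-validate the count against Kalman uncertainty, since its advantage is provisional.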